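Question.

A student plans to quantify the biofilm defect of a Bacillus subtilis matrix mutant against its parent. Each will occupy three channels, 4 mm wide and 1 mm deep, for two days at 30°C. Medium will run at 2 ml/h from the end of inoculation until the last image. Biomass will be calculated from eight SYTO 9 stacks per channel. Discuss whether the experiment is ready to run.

Model answer. The design counts everything near a surface as part of the layer growing there. Whenever a measurement cannot distinguish members from material resting on them, it exaggerates membership, especially where true members are scarce. In epithelial cultures, for example, stray cells on top of the sheet can take up a reporter and be mistaken for delivery into the sheet.

Here the strays are settled bacteria, which shear below 1 mPa is too weak to clear. SYTO 9 stains them, living or dead. They could supply much of the mutant's signal, so its defect would be understated.

The plan needs a faster flush before imaging. Using spare parent channels, find a rate and duration that remove drifting cells while sparing established structures. Apply these identically to all channels with complete medium at 30°C, viewing the same fields before and after. Then restore growth flow and stain with propidium iodide as well as SYTO 9. Only clumps that stay attached and appear viable should be called biofilm.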